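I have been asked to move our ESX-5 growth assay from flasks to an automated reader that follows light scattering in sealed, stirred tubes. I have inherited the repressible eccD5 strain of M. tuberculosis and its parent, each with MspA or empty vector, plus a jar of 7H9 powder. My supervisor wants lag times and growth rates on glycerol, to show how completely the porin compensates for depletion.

The reader will report a lag whatever causes it, so I need to think about what is in the tubes. That powder contains enough zinc to hold back the conditional porin strain, and enough copper to do so independently. If I dropped only copper, I could still be fitting zinc inhibition and calling it incomplete compensation.

Could I normalize it away? The parent with MspA grows normally, so it corrects nothing. The unrepressed porin strain can itself lag, which makes it a bad denominator.

I will therefore weigh out the base with neither metal, using glycerol and tyloxapol without albumin or Tween. Iron is tolerated, so I can include 40 mg/L ferric ammonium citrate if growth is too poor without it. All four strains will run with and without repression in the same batch. I will match antibiotics too, since kanamycin can bind copper.

There is no established toxicity threshold, so spare tubes will get each metal separately at its 7H9 level. Before fitting anything, I will check that the unrepressed porin curve keeps pace with its vector partner.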